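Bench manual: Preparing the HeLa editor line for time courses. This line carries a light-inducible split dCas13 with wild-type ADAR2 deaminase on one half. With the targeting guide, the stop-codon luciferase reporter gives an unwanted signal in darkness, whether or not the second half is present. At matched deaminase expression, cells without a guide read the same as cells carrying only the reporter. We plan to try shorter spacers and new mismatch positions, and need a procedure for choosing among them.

1. Proceed with the guide redesign. Changing the deaminase takes priority when an overexpressed hyperactive enzyme restores the reporter without any guide. Here the no-guide cells sit at baseline, and the leak appears with the guide.

2. Tile spacer lengths and mismatch positions in light and darkness, keeping the current guide for reference, because shortening may also weaken induced editing.

3. Choose the best light-to-dark ratio that still gives enough editing, since both states matter for a time course.

4. Sequence RT-PCR products to confirm that luminescence reflects editing.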